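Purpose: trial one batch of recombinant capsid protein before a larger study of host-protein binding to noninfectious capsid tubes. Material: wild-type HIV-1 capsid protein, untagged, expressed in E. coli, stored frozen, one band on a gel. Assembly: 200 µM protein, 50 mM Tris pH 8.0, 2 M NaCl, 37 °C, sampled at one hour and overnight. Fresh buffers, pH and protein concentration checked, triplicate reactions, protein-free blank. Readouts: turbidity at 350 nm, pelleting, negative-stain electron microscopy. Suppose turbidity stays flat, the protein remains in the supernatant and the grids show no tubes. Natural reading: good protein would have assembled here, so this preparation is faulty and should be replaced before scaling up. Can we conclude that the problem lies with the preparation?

The inference requires that competent protein would assemble under these conditions and that the readouts would detect it.

Capsid protein is about 25.6 kDa, so 200 µM is roughly 5 mg/mL. This is about ten times the dimer dissociation constant, and 2 M NaCl strongly favours lattice formation by screening charge repulsion. At pH 8.0 and 37 °C, wild-type protein needs neither RNA nor IP6 in this much salt. Warming lowers the pH of Tris by about 0.3 to 0.4 units, which leaves it within the assembly range. The overnight sample allows for slow nucleation, while fresh buffers, checked concentration and triplicates make a setup error unlikely.

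Detection could fail for an individual method. Salt-dependent tubes can fall apart during low-salt grid washes, and residual salt can spoil staining. However, turbidity is measured in the reaction itself, where appreciable tube formation would scatter strongly against the blank. The dense buffer would not prevent pelleting either, since its density is about 1.08 g/mL against roughly 1.35 g/mL for protein. Three negative readouts therefore indicate a real failure to assemble.

The remaining objection is that the protein looks pure. A single band establishes approximate size and purity, but not function. It would not reveal misfolding, freezing damage, many forms of oxidation, a point mutation, or an altered N-terminus that prevents the mature hairpin from forming. An inhibitor carried over in the stock would also be invisible. Each of these is a fault of the preparation as stored, so none offers a competing explanation, although the trial would not identify which was responsible.

The conditions are adequate, and the readouts do not share a blind spot. Given the supposed result, it is sound to conclude that the preparation is at fault and to replace it before scaling up.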